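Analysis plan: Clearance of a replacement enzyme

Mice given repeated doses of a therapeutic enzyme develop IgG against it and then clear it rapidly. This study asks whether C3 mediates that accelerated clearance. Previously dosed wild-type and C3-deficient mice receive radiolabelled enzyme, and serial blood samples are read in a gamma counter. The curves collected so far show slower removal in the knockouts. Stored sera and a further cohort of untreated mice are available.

Accelerated clearance depends on complexes between the enzyme and each animal's own IgG, and C3 deficiency can weaken or reshape antibody responses. The existing curves therefore cannot separate poor complex formation from failed removal. We will measure enzyme-specific IgG and subclasses in stored sera, but will not treat adjustment for total IgG as a remedy, since equal amounts of different subclasses behave differently.

The primary comparison will use untreated mice of both genotypes given one batch of polyclonal anti-enzyme IgG before the tracer. A pilot will set the dose, and serum measurements will confirm comparable levels. Mice given nonimmune IgG will provide each genotype's baseline.

At a sampling time fixed in advance, antibody-dependent removal will be calculated as 1 − (blood counts with immune IgG / mean baseline counts for that genotype). We will report the genotype difference with its 95% confidence interval.

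A persistent difference will support a direct role, to be checked by acute complement depletion in wild-types. If the difference closes, we will conclude that C3 is not required when suitable IgG is supplied. Abundant antibody could hide a modest contribution, so we will then repeat under submaximal conditions.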